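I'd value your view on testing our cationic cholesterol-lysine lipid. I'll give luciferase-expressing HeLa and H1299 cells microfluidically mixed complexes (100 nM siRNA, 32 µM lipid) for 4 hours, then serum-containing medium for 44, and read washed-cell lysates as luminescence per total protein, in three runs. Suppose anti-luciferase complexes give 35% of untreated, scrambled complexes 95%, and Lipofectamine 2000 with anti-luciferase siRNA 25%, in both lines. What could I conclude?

The 32 µM cationic lipid catches my eye, since that could stress cells and lower luciferase without any silencing. But the scrambled complexes carry the same lipid dose and leave 95% of the signal, and measuring washed cells per total protein corrects for cell loss. For toxicity to explain a fall to 35%, it would have to hit the scrambled wells too, and it doesn't. So you could conclude that your lipid delivers functional siRNA in both lines, giving sequence-specific knockdown of about 65% against untreated cells, or 63% against scrambled. That approaches the 75% achieved by Lipofectamine 2000 under these conditions, which is a good result for your carrier.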